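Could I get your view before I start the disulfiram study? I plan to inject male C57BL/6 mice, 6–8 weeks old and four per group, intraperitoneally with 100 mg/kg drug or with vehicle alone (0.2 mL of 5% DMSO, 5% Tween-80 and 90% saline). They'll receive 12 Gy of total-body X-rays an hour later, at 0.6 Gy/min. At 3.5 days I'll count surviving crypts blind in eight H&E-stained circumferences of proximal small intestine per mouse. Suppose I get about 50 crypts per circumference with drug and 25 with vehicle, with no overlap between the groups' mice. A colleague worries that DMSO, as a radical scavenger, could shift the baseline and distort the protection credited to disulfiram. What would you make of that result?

DMSO does scavenge hydroxyl radicals and can protect the gut, so let me work out how much your mice would get. Five percent of 0.2 mL is 10 μL, or about 11 mg. In a mouse of around 22 g, that is roughly 0.5 g/kg, giving something like 10 mM if it spreads through body water. Substantial radioprotection generally takes several grams per kilogram, because the scavenger has to compete with everything else in the cell for very short-lived radicals. I would expect a small effect at most from your dose.

More to the point, both groups receive the same DMSO, by the same route, at the same time before irradiation. Any protection it gives is already included in the 25 crypts of the controls. To create a twofold difference, it would have to act much more strongly in the disulfiram group, and I see no good reason to expect that at this dose. Could a raised baseline squeeze the comparison instead? That would matter if counts approached the unirradiated number, which is roughly 120 to 150 per circumference, but 25 and 50 are both well below that. A saline-only group would tell you whether the vehicle does anything, but you don't need it to answer your question.

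As for the strength of the result, the mouse is the unit, so the eight circumferences should be averaged into one value each. Four against four with no overlap gives an exact two-sided rank-test p of about 0.03. The counts are blind and the gap is large, although the size of the effect will be only loosely estimated with so few animals.

I would drop the DMSO worry and run the study as planned. That result would mean that disulfiram, given an hour before 12 Gy, roughly doubles crypt survival in the proximal small intestine compared with vehicle.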